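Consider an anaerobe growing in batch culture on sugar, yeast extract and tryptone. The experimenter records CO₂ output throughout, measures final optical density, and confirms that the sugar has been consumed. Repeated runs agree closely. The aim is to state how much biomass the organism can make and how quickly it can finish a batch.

CO₂ output accelerates because cells multiply. If iron runs out first, existing cells keep fermenting, so the rate plateaus and sugar disappears with little growth. Endpoints then understate capability.

Suppose each µmol of iron supports b mmol CO₂ before the plateau. Cumulative CO₂ at onset, in mmol/L, is then a + b × added iron, where a/b approximates the medium's own supply.

Add 0, 5, 10 and 20 µM iron and fit only cultures that plateau. Reaching sugar exhaustion requires adding (expected total CO₂ − a)/b. Confirm that this removes the plateau, then remeasure biomass and time.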